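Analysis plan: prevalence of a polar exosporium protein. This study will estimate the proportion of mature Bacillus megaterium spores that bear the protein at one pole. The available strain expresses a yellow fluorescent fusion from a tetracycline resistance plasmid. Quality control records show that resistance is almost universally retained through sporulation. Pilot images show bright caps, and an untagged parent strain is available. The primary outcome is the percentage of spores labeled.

Retention will not serve as an estimate of labeling, because plasmid fusions can leave numerous spores dark even above 99% resistance. The primary analysis will use a single-copy chromosomal fusion, which should be fainter but label most spores. In each independent preparation, we will select 300 spores in brightfield and score fluorescence against the parent. We will report p = positives / 300, with standard error sqrt(p(1 − p)/300). Since supporting evidence covers only one species, we will score the plasmid strain alongside it to measure the difference.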